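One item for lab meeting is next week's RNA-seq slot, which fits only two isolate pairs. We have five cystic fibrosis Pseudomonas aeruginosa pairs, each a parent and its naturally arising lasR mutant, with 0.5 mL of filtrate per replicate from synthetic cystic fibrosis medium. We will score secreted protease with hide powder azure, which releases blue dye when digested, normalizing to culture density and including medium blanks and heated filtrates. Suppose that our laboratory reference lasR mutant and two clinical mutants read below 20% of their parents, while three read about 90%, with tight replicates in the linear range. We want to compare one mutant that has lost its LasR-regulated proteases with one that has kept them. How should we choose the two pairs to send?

The easy choice is one mutant below 20% and one near 90%, so let's ask whether those readings mean lost and kept. Poor growth is largely covered by density normalization, and nonenzymatic dye release by the blanks and heated filtrates. Saturation could make unequal samples look alike, but you are in the linear range. The low mutants also behave like the reference, so I'm fairly comfortable with them.

What does 90% establish, though? Hide powder azure is a broad protease substrate, so it tells us that total digestion is similar without identifying the enzyme. I know as background that Pseudomonas secretes several proteases, and that some clinical lasR mutants keep making LasB elastase through RhlR. That is the kind of mutant you want. But another could lose LasB and make up the total with a different protease. Alternatively, its parent could make little LasB to begin with, leaving both with the same unrelated activity.

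Doesn't the reference mutant exclude this? It shows that the signal depends on LasR in that laboratory background, which need not hold in isolates that have evolved in a lung. Tight replicates cannot identify an enzyme either. RNA-seq might expose the mistake, but only after you had spent your one slot for a retaining pair.

We therefore need a more selective readout from material already in hand. Elastin Congo red mainly reports LasB, the principal LasR-regulated protease, and needs only about 50 to 100 µL of filtrate. It can be read within a day, so both your volume and your deadline allow it. All three high mutants may pass, but the present data cannot tell us which will.

I would run that assay on all five pairs and the reference pair before choosing, comparing absolute density-normalized activities as well as ratios. Send one pair whose mutant is low on both substrates and one whose mutant stays near its parent on both, with clearly elastolytic parents in each case. If no high mutant retains elastolysis, none should go labeled as having kept its LasR-regulated proteases.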